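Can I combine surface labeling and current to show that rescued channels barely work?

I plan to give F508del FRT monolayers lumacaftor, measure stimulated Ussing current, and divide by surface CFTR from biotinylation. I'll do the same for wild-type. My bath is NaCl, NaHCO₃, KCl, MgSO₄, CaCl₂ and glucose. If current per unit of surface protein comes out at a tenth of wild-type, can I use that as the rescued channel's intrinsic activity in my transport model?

No, that ratio would partly describe your bath, which is phosphate-free. Add phosphate and you can expect around 2.5 to 4 times as much stimulated current from lumacaftor-treated F508del monolayers, with no detectable gain in wild-type. Dividing by protein and then by wild-type should carry that difference straight into your model, where it would pass for a fixed property of the channel.

Do the electrical measurements in Krebs-Ringer that includes 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, and don't replace the apical sodium. In neighboring chambers, run corrected monolayers without those salts, with potassium, chloride and pH matched. After stimulation, use the current blocked by CFTRinh-172 as your numerator. The comparison shows how much your parameter depends on the solution.

A difference wouldn't by itself prove a gating mechanism: intracellular phosphate might help the mutant open, but leaving out the salts could also shift something else, such as free calcium.

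Fit the model to the measurements made with phosphate, and call the parameter relative activity in that buffer.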